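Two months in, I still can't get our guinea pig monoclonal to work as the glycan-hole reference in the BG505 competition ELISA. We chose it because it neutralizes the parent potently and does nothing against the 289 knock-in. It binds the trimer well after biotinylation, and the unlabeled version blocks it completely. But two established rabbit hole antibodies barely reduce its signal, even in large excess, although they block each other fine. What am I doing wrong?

Probably nothing at the bench. Your guinea pig antibody most likely binds a different epitope from the rabbit antibodies. Losing neutralization on the 289 knock-in (P291S) doesn't establish hole specificity, because that mutation can also block antibodies to the neighboring C3/V4 region, through either the added glycan or loss of the proline. That region, a known target in BG505-immunized guinea pigs, is a good candidate. Self-blocking and the rabbit cross-blocking suggest that the assay itself works.

The main alternative is that the epitopes overlap, but your antibody binds much more tightly and takes over as the rabbit antibodies dissociate. Too much biotinylated probe has a similar effect.

One plate of reciprocal competition helps check this. Titrate each unlabeled antibody (preferably as Fab) down from about 50 micrograms per mL, preincubate for an hour, then add each probe at its EC50 to EC70 for 30 minutes without washing. Include self-competition and an irrelevant IgG. In parallel wells, use a cross-adsorbed anti-rabbit secondary to confirm that the rabbit antibodies stay bound, first checking that it doesn't see guinea pig IgG.

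If the rabbits now block, less probe with a shorter incubation may rescue your assay. If they stay bound and still don't block, treat the sites as distinct and stop optimizing. That holds even if yours blocks them when added first, since a C3/V4 antibody can do so without overlapping. If the rabbit antibodies plateau at unusually low binding, try another trimer lot or capture method, and confirm that the construct lacks both the 241 and 289 glycans.

Either way, I'd biotinylate one of the rabbit antibodies and make it your reference now, since its epitope is established and streptavidin detection works with sera from any species. Retest any sera already scored with the guinea pig probe, and look for lost neutralization on the 241 knock-in (S241N) before calling them hole directed.

To place the guinea pig antibody, test it against the 241 and 465 knock-ins, N339A, N392A and a 357 to 360 mutant, alongside a rabbit hole antibody and a broadly neutralizing control. Loss on 241 with the C3/V4 mutants largely tolerated supports the hole, while the reverse supports C3/V4, though not all antibodies there need the 339 and 392 glycans. You can also compete it with a known C3/465 antibody, but that site overlaps C3/V4, so neither this nor the 465 knock-in is sure to separate them. Negative-stain EM of the Fab on the trimer is the most direct fallback. It could turn out to be a useful reference for a second site.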